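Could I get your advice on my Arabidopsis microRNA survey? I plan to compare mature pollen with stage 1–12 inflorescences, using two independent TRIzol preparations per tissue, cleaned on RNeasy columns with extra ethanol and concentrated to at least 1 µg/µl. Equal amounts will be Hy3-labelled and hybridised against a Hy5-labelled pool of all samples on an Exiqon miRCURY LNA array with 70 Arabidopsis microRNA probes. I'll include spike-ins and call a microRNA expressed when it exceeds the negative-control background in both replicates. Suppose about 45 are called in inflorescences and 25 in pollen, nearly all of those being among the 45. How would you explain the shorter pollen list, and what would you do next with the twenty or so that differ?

I'd read the shorter list as fewer microRNAs being detectable in pollen, and I'd retest the twenty before calling any absent.

Some difference is biologically reasonable, because inflorescences contain many cell types, including developing pollen, while mature grains contain just two. But could the detection limit produce the same pattern? It easily could. Hybridisation does not amplify the target, and if microRNAs make up less of pollen's total RNA, equal loading pushes the scarcer ones below background. That would give a nested list like yours. Anything confined to the tiny sperm cells would be diluted further, and requiring both replicates to pass removes borderline signals. Spike-ins can check labelling and locate the limit, but cannot tell you what lies below it.

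Next I'd run stem-loop RT-qPCR on all twenty in both tissues, with synthetic standards, no-RT controls and a check of pollen purity. Small RNA sequencing would also work. I'd expect some to turn up at low levels, so label them "not detected by array" for now.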